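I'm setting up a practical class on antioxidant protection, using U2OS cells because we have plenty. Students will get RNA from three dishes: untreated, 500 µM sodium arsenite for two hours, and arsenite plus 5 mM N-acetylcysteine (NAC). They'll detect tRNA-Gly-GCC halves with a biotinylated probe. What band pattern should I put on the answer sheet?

Your demonstration assumes that the stressor reaches the readout by the route that the protectant blocks. If an agent has another way to get there, a perfectly good protectant will look useless.

That can happen with this pair. Expect little in the untreated lane and modest, similar bands in both arsenite lanes, representing roughly 1–2% of the tRNA. Arsenite separates RNases from their inhibitor RNH1 despite NAC, so students could decide that antioxidants protect nothing.

Hydrogen peroxide would probably leave them with no band to rescue. Strong bands need both RNase release and oxidative inhibition of the RTCB ligase, which probably repairs cut tRNA. Peroxide provides just the inhibition, and arsenite just the release.

Use menadione, which provides both, at 100 µM for two hours. Prepare four dishes: vehicle, 5 mM NAC, menadione, and menadione plus NAC. The sheet should predict strong halves with menadione alone and background elsewhere. Findings vary among labs, so try the whole exercise before printing it. Include a non-thiol antioxidant in that rehearsal, because NAC can also protect by reacting with menadione itself.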